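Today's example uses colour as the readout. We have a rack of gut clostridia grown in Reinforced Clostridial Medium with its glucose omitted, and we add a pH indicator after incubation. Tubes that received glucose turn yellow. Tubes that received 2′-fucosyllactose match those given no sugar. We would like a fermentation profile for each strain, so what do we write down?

Set up a second rack in yeast-Casitone medium, and measure the sugar remaining in both racks before you write anything. Your indicator tells you what happened in one broth. A clostridium can seem indifferent to 2′-fucosyllactose in that broth yet consume it in yeast-Casitone. Those yellow glucose tubes cannot reassure you, because the larger sugar takes extra enzymes or transporters.

Give the cultures 1% substrate and 48 hours. Then spot the supernatants on a thin-layer plate beside uninoculated broth, 2′-fucosyllactose, lactose and fucose. Measure the acids directly too, since buffering affects your colours. You have a user when substrate goes and acids exceed that medium's no-sugar control.

Suppose a strain stays negative but carries a GH95 fucosidase gene. Should you reach for a third broth? First look for two things: a secretion signal on the enzyme, and a fucosyllactose transporter with its binding protein. Either makes the medium a reasonable suspect. With neither, you should expect a negative.

Our knowledge of this masking is slim and its cause unsettled, so let your paired racks decide.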